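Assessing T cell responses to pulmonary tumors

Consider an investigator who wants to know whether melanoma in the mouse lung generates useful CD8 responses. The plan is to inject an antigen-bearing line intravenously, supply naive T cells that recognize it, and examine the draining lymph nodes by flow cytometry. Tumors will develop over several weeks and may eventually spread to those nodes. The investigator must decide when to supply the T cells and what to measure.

The transfer date can decide the answer. Cells given one day after tumor injection can make IFNγ, whereas small, established nodules can activate them yet yield few producers, even without progressive growth or nodal invasion. Dying injected cells may artificially boost the early response, or established tumors may release suppressive factors, but the cause remains open. Results also differ between laboratories, so each model must be checked.

Begin by injecting 4 × 10^5 tumor cells. Transfer 2 × 10^6 dye-labeled T cells on day 1, 7 or 14, and include unchallenged recipients. Day 7 is the essential addition, because a comparison of days 1 and 14 alone confounds tumor age with invasion. Run a noninvasive line in parallel, since an aggressive one can enter nodes during the assay, while recognizing that the lines may differ in other respects.

Next, measure recognition and function separately. Stain for CD69 at 24 hours. In parallel mice, assess division and IFNγ five days after transfer, following five hours with secretion inhibitors and dendritic cells pulsed with 1 μg/mL cognate peptide. Staining for IL-4, IL-5, IL-9, IL-10 and IL-17 tests for alternative differentiation.

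Then screen the nodes by Trp2 quantitative PCR relative to Gapdh. Set a background threshold and calibrate with 1, 10, 100 and 1,000 tumor cells in about 10^6 node cells. Reliable detection begins at about ten cells, so fewer cannot be excluded. Confirm by three-day culture or fluorescent tumor labeling.

Absent division calls for investigating antigen supply, and failure at day 1 as well calls for validating the assay in immunized mice. Equally good IFNγ at days 1 and 7 means that the defect does not apply at that stage. If day 7 cells divide but make little in tumor-free nodes, base conclusions about priming on established tumors.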